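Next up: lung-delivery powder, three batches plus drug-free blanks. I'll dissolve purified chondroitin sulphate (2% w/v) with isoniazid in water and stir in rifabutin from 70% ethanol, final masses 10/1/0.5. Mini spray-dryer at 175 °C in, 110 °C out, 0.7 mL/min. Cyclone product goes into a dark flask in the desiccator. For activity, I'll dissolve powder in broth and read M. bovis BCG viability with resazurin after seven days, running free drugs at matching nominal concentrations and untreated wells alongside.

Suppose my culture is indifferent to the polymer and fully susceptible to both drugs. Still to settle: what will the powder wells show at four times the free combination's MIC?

The powder wells should stay blue, with fluorescence near the medium-only background, showing inhibition of BCG growth just like the matching free-drug wells. Untreated wells and drug-free blanks will turn pink as growing bacteria reduce resazurin to resorufin.

Chondroitin sulphate is water-soluble and isn't cross-linked here, so dissolving the powder in broth releases both drugs. Rifabutin is poorly soluble in water, but the concentration needed is far below its solubility limit. The polymer has no effect on this culture, leaving the drugs to determine the result.

Could drying at 175 °C destroy enough drug to let the bacteria grow? At four times the MIC, I'd have to lose roughly three quarters of the combined activity just to reach the threshold. Evaporation keeps the droplets far cooler than the inlet air, and the dried particles reach at most about the 110 °C outlet temperature during a passage lasting seconds. They spend longer in the collector, but are then dry and generally cooler, so reactions are slow. Ethanol is an ordinary solvent for rifabutin and evaporates rapidly, and I'm adding no strong acid to drive hydrolysis. Dark, dry storage protects the product afterwards. Even a pessimistic 25% loss would leave three times the MIC.

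I therefore expect full inhibition from all three batches at this concentration.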